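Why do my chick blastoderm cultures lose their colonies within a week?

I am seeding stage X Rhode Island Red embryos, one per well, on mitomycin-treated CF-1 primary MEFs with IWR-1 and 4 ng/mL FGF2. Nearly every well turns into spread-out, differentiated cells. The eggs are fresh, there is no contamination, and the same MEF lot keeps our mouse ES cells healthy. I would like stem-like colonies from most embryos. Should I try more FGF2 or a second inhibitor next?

Those primary MEFs are the likeliest cause, however well they suit mouse cells. Replace them with mitomycin-inactivated STO fibroblasts. For chicken blastoderm in your medium, that can lift success from roughly a tenth of embryos to most of them. Adding XAV-939 to your IWR-1 helps on STO, but will not rescue cultures on MEFs. Leave FGF2 where it is, because high doses hurt passaging. This has had little independent confirmation, so run both feeders side by side on spare eggs. Even good cultures will survive just a handful of passages.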